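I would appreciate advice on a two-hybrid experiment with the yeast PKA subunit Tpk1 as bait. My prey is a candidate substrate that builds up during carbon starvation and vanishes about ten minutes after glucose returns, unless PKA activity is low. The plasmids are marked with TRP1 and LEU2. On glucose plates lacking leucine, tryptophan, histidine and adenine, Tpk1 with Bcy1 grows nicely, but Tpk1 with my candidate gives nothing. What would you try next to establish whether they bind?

Your plates contain glucose, so the prey is probably being destroyed as it is made. The most useful change is to put MG-132 in the agar, on the working assumption that the proteasome is responsible.

Try this before turning down PKA. Yeast needs PKA activity to proliferate, so strong inhibition removes your readout, mild inhibition may not save the prey, and either interferes with your bait. With the proteasome inhibited, phosphorylated prey can build up while your present strain forms colonies.

**Make the plates.** Autoclave two 500 mL bottles each of synthetic dextrose −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade agar. Your quadruple dropout may be too demanding for a weak interaction. While they cool to about 55°C, prepare 15 mM MG-132 (7.1 mg/mL) in DMSO. Add 0.15 mL of 10% SDS to every bottle, because the drug enters ordinary yeast poorly on its own. Give one bottle of each pair 2.5 mL of stock and the other 2.5 mL of DMSO. The treated plates now hold 75 µM MG-132, 0.003% SDS and 0.5% DMSO.

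**Spot the cells.** Use Tpk1 with your candidate, with Bcy1 and with an unrelated prey. Start at an OD600 of 1, place tenfold dilutions on all six media, and incubate at 30°C for three days.

**Read the result.** Your candidate should exceed the unrelated prey on the same selection and roughly equal it on −Leu/−Trp. If the Bcy1 control falters, the untreated plates will tell you whether to cut the dose.

**Check the answer.** Regard 75 µM as a first guess with little validation behind it. A negative deserves weight only if a western shows more prey after treatment, and you should expect no help with vacuolar breakdown, low expression or an unsuitable fusion orientation. Follow a positive with an in vitro kinase assay, as many other proteins will also have been stabilized.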